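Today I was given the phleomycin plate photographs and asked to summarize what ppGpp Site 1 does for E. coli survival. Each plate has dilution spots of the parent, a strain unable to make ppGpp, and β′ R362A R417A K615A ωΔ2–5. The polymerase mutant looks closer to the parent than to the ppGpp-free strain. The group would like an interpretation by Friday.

These spots reflect whatever protection each strain retains, so their density depends both on the site's importance and on how thoroughly it was disabled. Sorting the contacts, I see that this allele mostly loses its grip on the phosphates. I619 can still pack against guanine, and D622 and Q623 can still recognize its edge. It might bind ppGpp well enough to protect cells, although photographs cannot tell me that.

I therefore need β′ K615A I619A D622A Q623A, with ω left alone. I will assemble elongation complexes from the parent and both mutants, titrate them against 0.1 µM radiolabeled ppGpp, and compare binding on nitrocellulose. I will stop at 12.5 µM complex to avoid precipitation.

Once loss of binding is confirmed, I will repeat the phleomycin series, expecting the new strain to resemble the ppGpp-free one. I will also check that the mutation does not further sensitize cells lacking ppGpp.

On Friday I will say that these plates may greatly understate Site 1's role. I will quote no fold difference, because spots are too coarse.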